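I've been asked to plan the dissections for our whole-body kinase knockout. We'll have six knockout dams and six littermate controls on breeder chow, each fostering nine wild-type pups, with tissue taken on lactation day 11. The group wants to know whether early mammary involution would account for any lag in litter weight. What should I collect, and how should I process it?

Anyone would first ask whether the pups themselves are poor growers, but they are all wild-type fosters, so their genotype is out of it.

What gives me pause is that I'll be explaining a sum by looking at some of its terms. If the terms can change separately, finding one intact tells me little about why the sum fell.

Litter weight is my sum, and five pairs of glands feed into it, all lacking the kinase. By habit I'd take the inguinal #4 and stop. If the regression were elsewhere, I'd cross involution off the list and send us after milk composition or mothering for months.

And it can be elsewhere. The thoracic #3 glands can be well into involution while #4 in the same mouse shows normal pSTAT3, pSTAT5 and cleaved caspase-3. That rests on a single line, with no known mechanism, so I can't assume ours will match. It does mean that a negative #4 excludes nothing higher up.

So #3 and #4 get equal standing. I'll note which teats are suckled, photograph all five pairs, and weigh both positions from every dam, keeping even the smallest glands. Left sides go into fixative and right sides into liquid nitrogen, after trimming muscle from #3 and the lymph node from #4. If the sides differ, I'll split each gland. Both positions get alveolar and nuclear counts, those three markers and β-casein, with genotypes compared within each position.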